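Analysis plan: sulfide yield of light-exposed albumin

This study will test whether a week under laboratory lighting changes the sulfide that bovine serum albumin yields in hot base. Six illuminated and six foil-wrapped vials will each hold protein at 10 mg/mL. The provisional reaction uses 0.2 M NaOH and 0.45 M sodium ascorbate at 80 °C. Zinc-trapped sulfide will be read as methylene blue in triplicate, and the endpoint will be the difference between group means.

We will drop ascorbate, replace NaOH with trisodium phosphate and have zinc present before heating. The provisional mixture would forfeit much of the albumin signal to an additive that hot alkaline release does not require. That loss is established, although its attribution to lower pH or impaired recovery remains open. Phosphate offers a yield comparable to NaOH alone with less variability.

Each 50 µL aliquot will receive 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. SDS is only a precaution against protein precipitation. Zinc timing is essential, since addition after heating costs about four-fifths of the response. Capped tubes will spend 45 minutes at 95 °C, after which the precipitates will be collected, washed and assayed.

Blank-corrected readings will be calibrated against sulfide standards and averaged by vial. We will not infer polysulfide content, because ordinary disulfides may contribute. We will report the group difference as alkali-labile sulfur per milligram, with its 95% confidence interval.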